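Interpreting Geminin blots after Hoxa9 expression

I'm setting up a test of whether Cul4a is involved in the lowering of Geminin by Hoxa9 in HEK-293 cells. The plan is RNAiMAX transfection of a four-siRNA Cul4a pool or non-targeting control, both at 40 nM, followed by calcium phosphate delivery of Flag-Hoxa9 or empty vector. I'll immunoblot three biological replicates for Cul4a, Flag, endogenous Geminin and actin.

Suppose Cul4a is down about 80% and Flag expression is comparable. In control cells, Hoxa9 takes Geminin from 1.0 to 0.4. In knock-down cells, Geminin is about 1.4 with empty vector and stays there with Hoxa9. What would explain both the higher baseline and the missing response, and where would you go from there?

The simplest explanation is that Cul4a contributes to normal Geminin turnover and that Hoxa9 needs it to drive Geminin down further. Removing most of the Cul4a would then raise the baseline by 40% and eliminate the 60% fall. Comparable Flag expression argues against poor Hoxa9 delivery, and the non-targeting control accounts for the double transfection.

The main thing that could alter the interpretation is the cell cycle. Geminin accumulates in S and G2 and is destroyed through APC/C in late mitosis and G1. Cul4 ligases also regulate Cdt1 and p21, so knockdown could enrich S/G2 cells and give a rise of this size indirectly. To erase the response as well, though, it would have to largely block the phase or process through which Hoxa9 acts. That would be more likely with a strong arrest, which remaining Cul4b makes less likely, and it would still be a dependence on Cul4a by an indirect route.

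Next, I would restore siRNA-resistant Cul4a, which should lower the baseline and bring back the response, confirming the pool's specificity. I would then run a cycloheximide chase across the four conditions, with DNA-content profiles alongside. Hoxa9 should shorten Geminin's half-life only when Cul4a is present. Ubiquitination with purified components would test whether the action is direct.

For the question you are asking, the straightforward reading holds: these results would support Cul4a being required for Hoxa9 to lower Geminin.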